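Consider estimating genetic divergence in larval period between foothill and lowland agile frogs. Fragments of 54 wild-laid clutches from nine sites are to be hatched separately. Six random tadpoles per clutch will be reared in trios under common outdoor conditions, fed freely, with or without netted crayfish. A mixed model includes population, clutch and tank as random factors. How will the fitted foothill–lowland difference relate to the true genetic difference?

If this experiment gave a wrong answer despite good survival and a well-behaved model, the likeliest source would lie before collection. Common rearing equalises the tadpoles' surroundings, but each egg was provisioned by a wild mother. Random variation among mothers is absorbed by the clutch term, and local peculiarities by the population term. A consistent foothill–lowland difference in provisioning, however, would pass directly into the fitted contrast.

For that to overturn the result, egg investment would have to differ systematically between the regions and also shift larval period by an amount comparable to the genetic difference. Yolk mainly affects size at hatching, whereas freely fed tadpoles gain nearly all their metamorphic mass from food. As a rough illustration, a 10% advantage in starting mass, with early growth of 10–20% per day, is a head start of half a day to one day in a larval period of two to three months. This could matter for a contrast of only a day or two, but is unlikely to produce one of many days. Ample food and rearing in trios also limit the competition that could amplify an early advantage.

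The embryos' time in their native ponds is a second step that common rearing cannot undo. Clutches from warmer water may be further advanced at collection. That exposure is short for freshly laid eggs, however, and timing larval period from a defined developmental stage removes most of the offset.

The fitted difference should therefore approximate the true genetic difference under these rearing conditions, probably with the correct sign and only a small maternal contribution. Its precision will depend chiefly on the nine sites, and it should be reported separately for each crayfish treatment if the regions respond differently. The design does not strictly separate maternal from genetic effects, but a clear difference of several days is most reasonably read as mainly genetic.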